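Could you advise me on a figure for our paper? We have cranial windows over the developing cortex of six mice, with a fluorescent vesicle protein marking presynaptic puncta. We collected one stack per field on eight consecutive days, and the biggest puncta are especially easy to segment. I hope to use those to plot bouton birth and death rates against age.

I would plot net density change instead. Even big developing puncta move, split and merge within minutes, so matching them overnight turns relocations into false births and deaths, probably most in your youngest mice.

Count puncta in the same volume with unchanged settings, divide by volume to get D, and plot 100 × (D₂ − D₁)/D₁ per field. For individual behavior, record additional animals at each age, taking stacks every 30 seconds for up to 30 minutes. Evidence across projections is sparse, so use those movies to see how far your puncta travel.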